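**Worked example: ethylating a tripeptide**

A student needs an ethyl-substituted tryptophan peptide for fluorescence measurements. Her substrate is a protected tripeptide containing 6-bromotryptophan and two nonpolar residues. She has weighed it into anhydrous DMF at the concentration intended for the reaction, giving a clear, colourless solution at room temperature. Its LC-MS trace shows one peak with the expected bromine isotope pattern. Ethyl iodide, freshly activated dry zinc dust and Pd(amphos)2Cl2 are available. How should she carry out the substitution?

The usual first choice is a one-pot Negishi coupling in neat DMF, and here that choice is correct. Trouble arises when a hydrophobic peptide dissolves poorly in DMF, for it then tends to react incompletely and lose its bromine. Such substrates call for a DMF-rich mixture with DMSO. This tripeptide already forms a clear solution at reaction concentration, so there is no reason to alter the solvent.

The student degasses her solution with argon for 30 minutes. She places 4.4 equivalents of zinc and 10 mol% of catalyst in a vial under argon, and adds DMF, four equivalents of ethyl iodide and then the substrate. Following five minutes of purging, the closed vial is stirred rapidly at 40 °C for 24–48 hours.

As with any such coupling, she measures product, unreacted bromide and debrominated material as separate LC-MS peaks at 220 nm, looking for 80–90% product and less than 10% debromination. The cooled mixture is centrifuged, and the product is isolated by reversed-phase HPLC and examined by NMR.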